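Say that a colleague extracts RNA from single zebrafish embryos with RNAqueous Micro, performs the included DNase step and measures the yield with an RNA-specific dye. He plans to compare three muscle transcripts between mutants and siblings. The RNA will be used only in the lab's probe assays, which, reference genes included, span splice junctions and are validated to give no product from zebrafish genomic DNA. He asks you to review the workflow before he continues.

Go ahead with reverse transcription and run the probe assays as planned. The workflow suits its purpose.

A reviewer might hesitate over the extraction. At an input of one or two embryos, RNAqueous Micro leaves genomic DNA in the RNA despite its DNase step. That is a concern when an assay can amplify the DNA, as primers within one exon do, because the signal may then be read as expression. For such work, one would start with RNeasy Plus Micro or add a Heat&Run digest, and look for remaining DNA with a multicopy repeat assay without reverse transcription.

Here, every assay is already known to give no product from genomic DNA. That includes the reference genes, so neither the muscle measurements nor their normalization will pick up a signal from it. The RNA has no other use, and the reason DNA survives the kit has no bearing on this conclusion.

He needs no new kit, second digest or added test. He should make the cDNA and compare mutants with siblings in the usual way.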